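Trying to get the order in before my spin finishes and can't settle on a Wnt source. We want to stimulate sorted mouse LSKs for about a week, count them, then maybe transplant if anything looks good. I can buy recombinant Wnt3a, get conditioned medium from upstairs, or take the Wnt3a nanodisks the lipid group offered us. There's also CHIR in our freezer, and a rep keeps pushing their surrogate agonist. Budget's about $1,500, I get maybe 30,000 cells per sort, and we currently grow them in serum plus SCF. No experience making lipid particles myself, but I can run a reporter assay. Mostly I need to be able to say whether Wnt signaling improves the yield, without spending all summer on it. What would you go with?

I'd buy recombinant mouse Wnt3a and run your CHIR alongside it. It's easy to control, serum helps keep it active, and CHIR activates the pathway by a separate route. Two or three 10 µg vials plus some Dkk1 should be roughly within budget, but check the quote. Get the version with BSA carrier.

1. Check both agonists in your reporter assay, using your culture medium. Try 25 to 200 ng/ml Wnt3a and 0.5 to 3 µM CHIR. Freeze the protein in single-use aliquots.
2. Seed 500 LSKs per well in 200 µl, using inner wells and four replicates. Compare vehicle, Wnt3a at 30 and 100 ng/ml, the higher dose plus about 200 ng/ml Dkk1, Dkk1 alone, and CHIR at 1 and 3 µM. Match DMSO throughout. That takes 14,000 cells.
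3. Use the remainder for Axin2 qPCR after 6 to 24 hours, with and without agonist. Without evidence that the LSKs responded, a negative result won't tell you much.
4. Keep serum and SCF as your baseline, and change half the medium every two days with fresh agonist, splitting if crowded.
5. On day seven, count total viable cells and absolute LSKs with beads. Do three independent sorts, which should take about a month.

Keep the lower doses, because strong Wnt signaling can impair stem cell function. If yield improves reproducibly, do a competitive transplant using the progeny of equal starting numbers, since cultured LSK counts predict engraftment poorly.

The surrogate is my fallback if Wnt3a proves weak or you go serum-free, as it's soluble and stable. Ask the rep for a free sample and which Frizzleds it binds. I'd skip conditioned medium, whose other factors muddy the answer, except as a reporter positive control. The nanodisks are worth trying later if delivery becomes the question, but in serum plus SCF even empty disks can raise total and LSK counts without stabilizing β-catenin, so a negative reporter won't show they're inert. The effect may vary with the prep, so run both buffer and empty disks matched for lipid and apoA-I, and credit Wnt only with the gain over empty disks.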